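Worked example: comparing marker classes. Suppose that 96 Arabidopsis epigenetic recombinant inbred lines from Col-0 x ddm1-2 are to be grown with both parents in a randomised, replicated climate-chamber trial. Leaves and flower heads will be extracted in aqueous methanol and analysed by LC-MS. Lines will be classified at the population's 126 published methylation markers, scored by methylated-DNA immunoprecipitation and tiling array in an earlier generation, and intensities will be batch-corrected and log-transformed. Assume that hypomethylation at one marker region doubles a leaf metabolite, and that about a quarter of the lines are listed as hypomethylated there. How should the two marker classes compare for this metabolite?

I'll start with the hypomethylated segment leaving the ddm1-2 parent. The population was backcrossed to Col-0 before inbreeding, so a quarter of lines carrying it is what I'd expect, giving about 24 against 72.

Could it have regained methylation since typing? Some ddm1-induced hypomethylation does revert once DDM1 is restored, but these markers were chosen for stable inheritance and had already persisted through several generations. Even if a tenth of the listed lines had reverted, the ratio would only fall to roughly 1.9. Reducing it to 1.4 would take about half reverting, which is implausible for such markers. Occasional methylation loss in the other class would matter similarly little.

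Next I follow the metabolite out of the leaf. Some stays in the pellet and some may degrade, but equal fractional losses cancel in the ratio. In the instrument, it divides among adducts and fragments, again roughly proportionally. Saturation could compress the difference for a very abundant compound, but nothing here suggests that. Randomisation keeps marker class from tracking batch, so correction should preserve the contrast, and taking logs turns it into a constant offset.

I therefore expect the roughly 24 hypomethylated lines to have about twice the geometric mean leaf intensity of the 72 methylated lines, a difference of about 1 in log2 units, 0.69 in natural logs or 0.30 in log10. Individual lines may overlap, and flower heads need not show the same effect.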